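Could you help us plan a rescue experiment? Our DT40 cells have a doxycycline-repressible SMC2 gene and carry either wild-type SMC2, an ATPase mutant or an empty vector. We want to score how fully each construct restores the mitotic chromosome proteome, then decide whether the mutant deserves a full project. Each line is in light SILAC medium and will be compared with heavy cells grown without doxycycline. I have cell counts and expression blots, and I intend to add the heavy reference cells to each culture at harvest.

Keep the heavy reference out until the chromosomes are purified, and then add it by equal DNA mass. Condensin-deficient chromosomes seem to survive isolation poorly, so mixing at harvest could cost you about half of the empty-vector material relative to the reference, and an unknown share of the ATPase mutant. Your rescue score would confuse chromosome survival with protein composition. Scaling to histones afterward is unreliable, possibly because it also inflates contaminants that were never lost.

1. Find a doxycycline time at which all lines still reach about 80% mitotic cells, even if depletion is incomplete. Lower indices bring nuclei into the preparation.
2. Purify each line and the reference separately with the same protocol. Pool about three preparations apiece, starting with extra cells for the mutant and empty vector.
3. Assay DNA with PicoGreen before adding SDS sample buffer, diluting into the linear range.
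4. For each pairing, choose a mass m that both pools can provide. Combine volume m/c of each, where c is that pool's DNA concentration, and process them together.
5. Confirm that all core histones are close to 1:1. If they are not, repeat the DNA measurement and consider a real change before relying on H4.
6. Calculate log2(R_protein/R_H4), using light/heavy for R.
7. Identify the proteins that fall with empty vector, which should include the other condensin subunits. Score rescue by how far each construct returns those values toward zero.

Separate isolations have separate errors, so believe a small difference between constructs only if independent pools reproduce it.

The fragility explanation rests on indirect evidence from one cell line. You can check your own lines for reduced DNA yield per mitotic cell with unchanged micrococcal nuclease ladder spacing, which points to poor recovery. Before committing to the mutant, image key proteins in intact cells, because the proteomics sees only chromosomes that survived.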